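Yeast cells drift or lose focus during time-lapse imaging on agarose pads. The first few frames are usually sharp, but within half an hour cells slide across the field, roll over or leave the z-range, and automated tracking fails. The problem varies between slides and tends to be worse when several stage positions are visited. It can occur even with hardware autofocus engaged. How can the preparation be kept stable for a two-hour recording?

The likeliest cause is a pad that is drying and shrinking, followed by excess liquid and thermal settling. Hardware autofocus holds the coverslip position, so it cannot follow cells that move with the pad.

1. Cast a flat pad of 2% agarose in medium, about 1 mm thick, between slides with spacers. A Gene Frame gives a thinner but very reproducible chamber. Seal the coverslip completely with the frame or VALAP, leaving an air pocket beside the pad for oxygen.
2. Use only about 1 µl of concentrated cells, and wait a minute or two until the visible liquid has gone. Lower the coverslip without sliding or pressing, because a wet pad lets cells roll and a compressed one creeps.
3. Warm the enclosure, stage and objective for at least an hour, then let the mounted slide settle for 15 to 20 minutes before saving positions.
4. Clamp the slide firmly, choose positions close together near the pad centre and reduce stage speed and acceleration. Immersion oil drags on the coverslip during long, fast moves, so a rigid seal helps here too. Spread enough oil to cover the whole route.

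To find which matters, record 30 minutes of brightfield at one position, then at several, ideally with beads dried onto the coverslip as landmarks. Cells moving together past stationary beads indicate pad shrinkage or creep, while cells moving independently indicate excess liquid. If beads and cells move together, look at temperature, clamping or the stage. Trouble only during the multipoint run implicates stage movement.

If pads remain unreliable, switch to a glass-bottom dish. Coat it with 1 to 2 mg/ml concanavalin A for ten minutes, rinse, let cells attach for ten minutes, wash off the loose ones and add warm medium. This usually holds well for two hours, although some daughters float away.

Either way, add about 1 µm of margin at each end of the stack, and register the frames before tracking to remove residual drift.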